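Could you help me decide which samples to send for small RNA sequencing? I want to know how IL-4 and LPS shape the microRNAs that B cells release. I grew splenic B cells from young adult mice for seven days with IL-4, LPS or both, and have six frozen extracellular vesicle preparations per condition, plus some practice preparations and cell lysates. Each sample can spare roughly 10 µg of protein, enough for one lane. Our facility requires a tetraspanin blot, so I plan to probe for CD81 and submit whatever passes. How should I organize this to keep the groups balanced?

Use CD9 for all three groups, because a CD81 requirement could eliminate your IL-4 arm before sequencing begins. B cells express CD81, but the tetraspanins detectable in their vesicles depend on the stimulus. After seven days in IL-4 alone, CD9 blots reliably while CD81 and CD63 do not. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4. You would be selecting samples by treatment, and any IL-4 samples that passed might be atypical.

1. Confirm that the preparations were handled alike. For replacements, clear the medium at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then pellet at 118,000 × g for 70 minutes.
2. Test an antibody against mouse CD9 on a practice preparation from each condition. The evidence for this pattern is limited and qualitative, so confirm it before spending your samples. Process cell-free medium too, since serum can contribute CD9.
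3. Load about 10 µg per lane in non-reducing SDS buffer, beside lysate and the medium control. Check loading with Ponceau stain.
4. Cut the membrane near 50 kDa. Probe the bottom for CD9 at 22–27 kDa and the top for the debris marker calnexin at about 90 kDa.
5. Pass samples with clear CD9 above the medium control and no detectable calnexin, provided the lysate shows calnexin. If CD9 is missing, check a known positive sample before rejecting anything. Do not fail an IL-4 sample for lacking CD81 or CD63.
6. Replace true failures, and distribute the three conditions evenly across RNA extraction and library batches.

Tell the facility why you chose CD9. Passing this blot supports the presence of vesicles without obvious debris, but it does not guarantee good libraries, so keep their usual RNA checks.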